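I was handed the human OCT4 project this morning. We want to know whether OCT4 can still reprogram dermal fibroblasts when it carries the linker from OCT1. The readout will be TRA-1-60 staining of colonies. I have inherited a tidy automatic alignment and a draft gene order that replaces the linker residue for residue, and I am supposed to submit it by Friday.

What must stay constant for this to answer our question? Above all, I need to preserve the basic stretch at the front of the homeodomain. OCT1's is longer than OCT4's, so a gapless alignment pushes its first arginine into the linker columns. If I order that, I could blame the linker for colonies lost to an extended basic stretch.

I'll highlight the complete stretch in each protein, match their first and last residues, and let the gap fall within OCT4's. The OCT1 piece will begin after the last position where the upstream domains superimpose and finish just short of its highlighted stretch. OCT4 takes over with its own stretch intact. If the protein changes length, so be it.

Then I'll translate across both joins to check for leftover donor charge. Should reasonable alignments disagree over that arginine, I'll order both forms and compare them with wild type at equal protein levels, crediting the linker only with their shared deficit. The precedent is a single mouse protein pair, so I can't assume how large the difference will be here.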